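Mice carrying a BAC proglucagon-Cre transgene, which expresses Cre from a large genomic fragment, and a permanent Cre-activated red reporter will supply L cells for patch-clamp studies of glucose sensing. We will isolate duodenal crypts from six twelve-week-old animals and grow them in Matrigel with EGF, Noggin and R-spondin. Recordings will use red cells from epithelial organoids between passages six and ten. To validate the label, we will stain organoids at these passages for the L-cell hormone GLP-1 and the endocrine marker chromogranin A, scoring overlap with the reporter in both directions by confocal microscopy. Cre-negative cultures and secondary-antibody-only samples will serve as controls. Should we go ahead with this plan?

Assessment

A permanent reporter records that a cell or its ancestor once expressed Cre, so red does not automatically mean that a cell is making GLP-1 now. If recombination occurred in a stem cell, passaging could expand it into red patches containing ordinary enterocytes. However, proglucagon normally switches on after endocrine commitment, and those cells rarely divide and are lost over successive passages. By passage six, red cells should be newly differentiated. We are also staining at the recording passages and scoring both directions, which would expose either inherited labelling or endocrine cells that have changed hormone identity.

The BAC is large enough that it may bring neighbouring genes along, and its insertion site could influence expression. For that to matter, it would have to mislabel cells or alter their glucose response. The staining addresses the first possibility, and nothing here gives us a specific reason to suspect the second. Proglucagon also drives Cre in pancreatic alpha cells and some brainstem neurons, but neither will be propagated in epithelial cultures from duodenal crypts.

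Cre can stress cells at high levels, and red proteins can aggregate. Here, though, exposure should last only for the short life of a differentiated cell, and unhealthy cells would usually reveal themselves through poor seals or unstable resting potentials. Neither protein has an obvious route to mimicking a glucose response.

EGF, Noggin and R-spondin maintain growth, but they also shape differentiation. Noggin blocks BMP signalling, which normally shifts L cells away from GLP-1 production as they move up the villus. Its presence should therefore help keep the label and hormone in agreement. L cells will probably be sparse in duodenal cultures, but because we pick cells individually, that costs searching time without compromising identity.

Yes, we should go ahead as planned. I am fairly confident that the matched-passage staining, with Cre-negative and secondary-only controls, will establish whether we are recording from the intended cells.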